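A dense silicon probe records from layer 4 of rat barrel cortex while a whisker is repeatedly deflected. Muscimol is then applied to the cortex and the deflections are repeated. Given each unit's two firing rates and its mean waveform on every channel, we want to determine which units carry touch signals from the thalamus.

Write the retained fraction as f = rate after / rate before. Local spikes begin in inhibited cells, so f approaches zero. Thalamic spikes begin remotely, suggesting f = 1, yet f can be near 0.2, possibly through lost feedback or presynaptic inhibition. The usable sign is therefore f exceeding that of nearly silent neighbors. Because poorly inhibited cells share this sign, also require a widespread second waveform peak lasting over 1 ms. Finally, silencing the source should send f to zero. Run that thalamic check here, since these expectations come from mouse visual cortex and reports are mixed.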